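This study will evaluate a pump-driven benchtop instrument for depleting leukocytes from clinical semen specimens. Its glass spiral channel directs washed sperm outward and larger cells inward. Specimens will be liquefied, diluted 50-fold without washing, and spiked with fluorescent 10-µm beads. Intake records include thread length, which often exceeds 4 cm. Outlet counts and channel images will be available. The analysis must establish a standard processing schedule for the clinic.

We will estimate bead retention separately for four successive passes of the outer output, stratified by thread length (up to 2, 2-4 and over 4 cm). Cumulative carryover will be c1 × c2 × c3 × c4, without assuming equal fractions. Viscous specimens can initially divert most beads outward while sperm focus normally, so sperm recovery will not count as evidence of purity. Their first one or two passes will be treated as conditioning, with purification expected later. Because supporting evidence is narrow, images must confirm restored inward focusing, and leukocyte counts must confirm depletion.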